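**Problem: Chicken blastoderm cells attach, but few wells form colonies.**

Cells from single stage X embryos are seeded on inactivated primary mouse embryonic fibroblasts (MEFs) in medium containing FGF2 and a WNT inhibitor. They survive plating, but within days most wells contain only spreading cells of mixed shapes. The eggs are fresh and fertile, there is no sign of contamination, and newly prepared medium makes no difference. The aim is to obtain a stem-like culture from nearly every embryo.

**Likely cause:** The telling detail is the primary MEF layer. Although routine for mammalian cells, it lets most chicken blastoderm cells differentiate in this medium. Expect colonies from roughly a tenth of embryos on MEFs, and from most on the STO mouse fibroblast line. A second inhibitor will not compensate for MEFs.

**Remedy:**

1. Switch to STO. Treat the cells with 10 µg/mL mitomycin C for two hours, wash them, and plate them on 0.1% gelatin a day before use.
2. Seed one dissociated area pellucida per well with both IWR-1 and XAV-939.
3. Hold FGF2 at 4 ng/mL, since 10 ng/mL or more impairs passaging. Leave out PD0325901 and CHIR-99021.
4. Feed daily, and move colonies to fresh STO with Accutase after two to three days.

**Confirmation:** Look for flat, SSEA-1-positive colonies with large nuclei. This advice rests on narrow evidence, and MEF batches vary, so check your feeders and inhibitor doses on spare embryos.

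**What this will not fix:** Even good cultures last only several passages, so freeze early.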